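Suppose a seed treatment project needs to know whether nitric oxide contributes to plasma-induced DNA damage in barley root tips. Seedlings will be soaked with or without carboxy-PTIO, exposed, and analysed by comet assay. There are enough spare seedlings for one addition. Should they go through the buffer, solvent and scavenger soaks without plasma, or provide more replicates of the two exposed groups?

Use them for the soaks without plasma. The reason follows from what enters each score.

Without scavenger, an exposed root carries background damage and plasma damage. With scavenger, it carries background damage, whatever plasma damage remains, and any damage from the soak. The difference between the groups thus mixes damage prevented with damage added. Extra replicates measure that mixture more precisely but cannot separate its parts.

The added part can be large. Carboxy-PTIO protects plasmid, yet applied from a distilled-water stock it can give embedded human lymphocytes about 60% comet damage, exposed or not. Results are mixed across labs and systems, which makes this a risk to test in barley.

Leaving out plasma isolates the soak's effect. Match the dose, timing and slide preparation, and include a positive control. Solvent scoring above buffer means the solvent needs fixing, while scavenger above solvent means the reagent adds damage. Use raw values, since subtracting a high baseline can mimic complete protection.

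Accept the usual comparison if scavenger alone is clean. Otherwise, report nitric oxide's role in the roots as undetermined.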